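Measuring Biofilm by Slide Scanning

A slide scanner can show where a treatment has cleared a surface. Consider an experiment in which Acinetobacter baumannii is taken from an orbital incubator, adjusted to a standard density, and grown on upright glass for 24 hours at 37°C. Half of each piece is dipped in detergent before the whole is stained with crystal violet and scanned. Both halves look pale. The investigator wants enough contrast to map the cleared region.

Contrast depends on how much biomass the untreated half carries. Stretching the image contrast magnifies noise along with signal, so the remedy begins with the inoculum. In this species, a starter grown without agitation yields much heavier biofilm than a shaken one. Standardizing optical density roughly equalizes cell numbers, but the cells retain the effects of their earlier growth.

Grow a fresh colony in low-salt LB for about 24 hours at 37°C, leaving the vessel undisturbed. Mix only when harvesting, and dilute directly into fresh medium:

Starter volume = 0.05 × final volume / measured OD600.

Use this suspension at once to grow the biofilm. An intervening period of shaken growth could cancel the advantage.

The magnitude of the effect is poorly established, and scanned intensity need not be proportional to extracted dye. For each strain, therefore, prepare at least three independent static starters and three shaken ones of equal age. Inoculate at equal OD, scan with fixed settings, and compare the signals after subtracting stained sterile glass. Keep starter handling constant throughout the detergent experiment, and report it.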